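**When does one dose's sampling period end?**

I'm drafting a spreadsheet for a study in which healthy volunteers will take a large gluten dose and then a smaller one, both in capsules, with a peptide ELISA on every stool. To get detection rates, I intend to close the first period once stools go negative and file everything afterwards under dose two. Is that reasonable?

**Accepted answer:** No, that risks overcounting dose two. Following 2 g, stools can be negative for days and then occasionally turn positive around the one-week mark, at concentrations indistinguishable from a new small dose.

Let your periods overlap. Add a column for time since each dose, provisionally allowing 0.5 to 8 days for 2 g and 0.5 to 3 for 50 mg. Anyone whose dose-two positives all fit dose one's window gets "indeterminate, possible carryover". Publish two rates, one counting those people as detected and one as undetected.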